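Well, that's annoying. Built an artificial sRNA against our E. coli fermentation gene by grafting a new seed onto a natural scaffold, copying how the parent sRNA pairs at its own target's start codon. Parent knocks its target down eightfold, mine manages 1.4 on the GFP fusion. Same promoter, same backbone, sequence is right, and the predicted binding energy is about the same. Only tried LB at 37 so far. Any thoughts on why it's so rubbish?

My bet is that the new seed misfolds with the scaffold, which duplex energy alone won't reveal. In order, I'd consider these:

1. The seed is buried or the sRNA is unstable. Compare both sRNAs in RNAfold and on a northern with a scaffold probe, then shift the seed to restore the fold.
2. Your target recruits Hfq poorly. Check for upstream ARN repeats, and make sure the fusion includes the whole native leader.
3. The target site is structured. Check accessibility with IntaRNA and move to an open stretch.

Do the northern first, since normal levels point towards pairing problems. Also check that GFP is well above background, as fermentation promoters can be weak aerobically. Failing that, try three or four 20 to 24 base seeds around the start codon on the MicC scaffold. It's a longer shot, but scan the parent's target for a second match to its seed, since its eightfold might depend on two sites where you copied one.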